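A toxicologist would naturally assume that dying kidney cells release the injury marker KIM-1. In perfused chips, however, some compounds kill without raising it, possibly because they hinder its shedding from the cell surface. A marker with requirements of its own can stay silent during real damage.

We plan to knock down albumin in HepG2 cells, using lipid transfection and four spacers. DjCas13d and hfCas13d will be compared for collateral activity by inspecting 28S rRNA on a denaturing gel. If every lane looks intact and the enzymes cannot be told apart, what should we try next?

Just as KIM-1 needs shedding, the gel needs cuts in one substrate, which some orthologs may disfavour. In other lines, DjCas13d spares rRNA yet alters hundreds of genes, so suspect a false tie here. A sharper gel could even mislead, because the cleaner hfCas13d is the one that sometimes leaves fragments. Never select or reject an ortholog on those bands.

1. Clone both enzymes into one backbone design carrying untargeted mCherry.
2. Transfect targeting and non-targeting guides in quadruplicate.
3. Measure knockdown and background-subtracted fluorescence at 48 hours.
4. At matched knockdown, favour the enzyme keeping the largest share of its own control's fluorescence.
5. Verify by triplicate RNA-seq, since the reporter is validated only for overexpressed targets in other cells.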